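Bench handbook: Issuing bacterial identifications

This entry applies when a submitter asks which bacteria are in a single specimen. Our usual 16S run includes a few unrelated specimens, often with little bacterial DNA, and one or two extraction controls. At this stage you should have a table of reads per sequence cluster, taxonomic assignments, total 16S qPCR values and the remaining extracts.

1. **Confirm that controls split before PCR share a dominant contaminant.** Only something that reliably reaches reactions can serve as a reference. Splitting after PCR gives misleading agreement. If none is shared, go to step 7.

2. **Remove clusters under about 50 reads.** Such small counts are weak evidence.

3. **Record each control's five most abundant contaminants.** Do not simply subtract the controls. Most contaminants occur at around one copy per PCR or fewer and land in tubes at random, so absence from a control does not establish authenticity.

4. **Find the most abundant recorded contaminant in each specimen.** Its abundance in that specimen is C. Recalculate it every time, because background takes a larger share when bacterial load is lower.

5. **Accept taxa above C.** Sporadic contaminants seldom get this high, so minor presence in a control is no objection.

6. **Report taxa from 0.2 × C to C as "likely present" only if absent from all controls, and omit anything lower.** Stray templates sometimes approach C, and below the lower cutoff real organisms cannot be told from background. If C is 3,000 reads, the qualified band is 600 to 3,000.

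7. **Without a reference contaminant, consult the qPCR.** Accept taxa if load is substantial. Otherwise, run replicate PCRs and retain reproducible taxa that controls do not explain. Chance detections can dominate below roughly 1,000 to 10,000 copies per specimen.

8. **Calibrate, and recheck with new reagent lots.** The numerical defaults rest on limited evidence. Amplify about five aliquots of one control, scale taxa to each replicate's top contaminant, and put the cutoff where sporadic taxa become sharply more numerous. Verify it with a diluted, staggered mock community.

9. **State the limits.** Real organisms under roughly ten copies per PCR may be lost. This procedure cannot resolve a true organism that is also a dominant contaminant, identify collection contamination or exclude transfer between specimens.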